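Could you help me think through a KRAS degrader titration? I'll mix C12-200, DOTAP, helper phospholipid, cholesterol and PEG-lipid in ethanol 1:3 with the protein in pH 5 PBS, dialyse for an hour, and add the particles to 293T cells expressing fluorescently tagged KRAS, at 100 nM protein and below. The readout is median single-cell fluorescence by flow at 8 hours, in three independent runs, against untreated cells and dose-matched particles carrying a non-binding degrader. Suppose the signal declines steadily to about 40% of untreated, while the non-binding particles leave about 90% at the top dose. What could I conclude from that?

Besides carrying protein, C12-200 and DOTAP disrupt membranes, so they could injure cells and lower fluorescence. To explain a 60% fall, however, that injury would have to be much greater with the active particles. The control supplies the same cationic lipids, phospholipid, cholesterol and PEG-lipid, and costs only 10% at the top dose. A median from intact single cells also does not fall merely because some cells have died, and membrane-anchored KRAS does not readily leak out.

Ethanol dissolves the lipids but also exposes the protein to about 25% solvent at pH 5, where some could unfold or aggregate. Some may also stick to the dialysis membrane. These losses would lower the active dose and understate potency, but could not produce a binding-dependent decline.

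An hour of dialysis may leave some ethanol and acidity. Phosphate buffers weakly at pH 5, so it is readily neutralised, and dilution into medium further reduces the solvent. Whatever remains is shared by the control and is already included in its small effect.

The result would therefore support delivery of functional degrader and dose-dependent, binding-dependent loss of tagged KRAS, most plausibly by targeted degradation. At 100 nM and eight hours, the reduction is about 60% against untreated cells, or about 56% against matched particles (40/90 remaining). Half of the signal is lost at somewhat below 100 nM applied protein, although without a plateau the maximum degradation remains undetermined.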